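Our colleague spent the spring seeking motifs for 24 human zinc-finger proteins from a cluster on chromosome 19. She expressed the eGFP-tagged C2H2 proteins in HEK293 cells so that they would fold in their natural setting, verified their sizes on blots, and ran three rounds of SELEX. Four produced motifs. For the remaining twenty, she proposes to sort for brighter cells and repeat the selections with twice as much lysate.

Switch the remaining proteins to wheat germ extract before repeating anything. Protein source appears to matter more than any other choice for these arrays. Her yield is typical of human lysate, whereas wheat germ delivers motifs for something like half of candidates. Bacterial translation, at around a tenth, would be a step backward.

Sorting is unlikely to help much. Once a protein is expressed, neither its brightness nor a tidy band predicts enrichment, and the natural host offers no guarantee either.

She should subclone into an SP6 vector with N-terminal eGFP, adding array-only constructs for the largest proteins. Each selection needs 5 µL of coupled transcription-translation reaction per cycle. She should capture that on blocked anti-GFP beads for an hour, wash, and bind the library in zinc-supplemented buffer.

The size of the advantage is uncertain and its cause is unknown. She can check it by running several matched lysates in the same batch, including her four binders, and counting motifs that replicate. The cell lines remain useful for proteins that may need mammalian partners or modifications.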